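A small pellet can remain after coarse cellulose has spent an hour in 72% sulfuric acid and then been diluted and heated. Acid probably enters the packed particles too slowly. Analysis of the liquid consequently reports too little glucose, although finer powders behave well.

Proteins aggregated on silica beads can also be undercounted. Overnight digestion at room temperature produces well-cut peptides but identifies fewer proteins than a short hot protocol, possibly because the aggregates remain closed. Both analyses describe only what the preparation sets free.

**Exercise**

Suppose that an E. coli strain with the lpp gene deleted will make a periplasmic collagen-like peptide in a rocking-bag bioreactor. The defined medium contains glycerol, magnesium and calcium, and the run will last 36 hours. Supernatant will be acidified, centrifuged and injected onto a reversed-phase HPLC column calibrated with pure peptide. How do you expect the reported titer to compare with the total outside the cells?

**Solution**

Calibration uses free material, whereas the sample may contain packaged material. Cells without Lpp shed outer membrane vesicles, which could correspond to the packed particles or aggregates, with acid as the excluded reagent. Any such error would lower the titer and make a useful process look poor.

Whether it occurs in this bag needs testing. In stirred tanks with strong Lpp knockdown, acid treatment and HPLC can lose nearly all the signal, probably to vesicles, despite clear spiked peaks and sound microtiter results. Do not assume that a longer acid soak will help, as it does for cellulose. Heat whole supernatant in SDS buffer and quantify dilutions on a Tricine gel against purified standards. Compare HPLC on the same early, middle and late samples. Failed recovery should appear as a clear band with little peak, in which case report the gel value. Accept HPLC only if they agree throughout.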